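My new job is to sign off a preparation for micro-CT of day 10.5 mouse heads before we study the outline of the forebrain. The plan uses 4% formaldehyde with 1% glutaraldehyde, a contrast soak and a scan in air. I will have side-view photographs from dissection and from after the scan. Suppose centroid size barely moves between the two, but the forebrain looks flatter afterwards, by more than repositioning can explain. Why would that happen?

Heads prepared this way can keep their size and still be distorted after scanning in air. Centroid size only summarizes how widely the landmarks are spread, so it can stay level while they shift. The reason for the distortion is unsettled. The tissue may sag in air, or handling may deform it, and my two photographs cannot separate those possibilities.

I would move to 4% formaldehyde with 5% glutaraldehyde in phosphate-buffered saline, overnight at 4°C, followed by an hour in iothalamate meglumine at room temperature. That holds shape better, though imperfectly, at the price of nearly a tenth of linear size. Formaldehyde and then Bouin's is no escape, since it can change shape and take off about a quarter.

Labs do not all get the same results, so I need scaled, submerged photographs of six to ten embryos when fresh, after every preparation step and after scanning, with a few repositioned repeats for error. I will judge size and shape separately. If flattening still rivals the effect we want to study, I will try a supported mount and gentler transfers, and remeasure before signing.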